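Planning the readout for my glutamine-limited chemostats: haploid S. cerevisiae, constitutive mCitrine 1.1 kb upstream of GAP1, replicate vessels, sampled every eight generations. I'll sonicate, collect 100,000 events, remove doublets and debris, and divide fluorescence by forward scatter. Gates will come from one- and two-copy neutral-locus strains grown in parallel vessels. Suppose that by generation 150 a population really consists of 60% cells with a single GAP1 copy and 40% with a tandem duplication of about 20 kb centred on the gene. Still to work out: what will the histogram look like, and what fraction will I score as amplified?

Start with what gets duplicated. A 20 kb segment centred on GAP1 extends about 10 kb each way, so it includes your reporter and its promoter. Those cells should make about twice as much mCitrine for their size.

Could brightness change without copy number changing? Nitrogen limitation alters cell size and protein content, and 150 generations allows further adaptation. However, your controls experience the same medium and growth rate, and dividing by forward scatter removes much of the size effect. To be misclassified, a sizeable single-copy lineage would need to become roughly 40 to 50% brighter for its size. That is a lot for a constitutive promoter, and modest shifts in peak position are much more likely.

The handling could also mislead, since two attached single-copy cells carry two cells' worth of fluorescence. Sonication separates most of these, doublet gating removes most of the rest, and any survivors have increased scatter too, which pulls their ratio back towards one copy. Mild sonication leaves walled yeast intact, so the fluorophore stays inside. A short wait in ordinary near-neutral buffer should do little to this stable, already matured protein, and the controls get the same treatment. I would expect these steps to move the result by a few percentage points at most.

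You should see two peaks in fluorescence divided by forward scatter. The larger, with about 60% of events, will line up with the one-copy control, and the smaller, with about 40%, will sit near the two-copy control at roughly twice the signal, or 0.3 units higher on a log10 axis. Their tails will probably overlap a little. You should score about 40% as amplified, give or take a few points depending on where the gate falls.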